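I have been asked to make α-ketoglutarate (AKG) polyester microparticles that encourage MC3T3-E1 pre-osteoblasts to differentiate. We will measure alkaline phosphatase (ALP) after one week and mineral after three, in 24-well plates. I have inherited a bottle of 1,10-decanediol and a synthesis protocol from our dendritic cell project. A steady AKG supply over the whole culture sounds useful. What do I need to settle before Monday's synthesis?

ALP will reflect both monomers, because hydrolysis frees one diol for every AKG and these cells readily engulf the particles. That makes the inherited bottle my biggest risk. Decanediol particles can suppress differentiation and amplify macrophage inflammation, whereas 1,8-octanediol particles promote differentiation with little macrophage effect. Tolerability has to come before slow release, so I will order octanediol.

I will stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours without catalyst, then precipitate from dichloromethane into methanol. Next I will emulsify 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenizing gives particles near 1 µm, which I will titrate around 60 µg per well. Two minutes of probe sonication gives smaller, more potent ones, to try at 20–30 µg.

The evidence covers only two diols, so I need my own check. ALP and mineral must exceed untreated, diol-only and size-matched PLGA controls. I will also measure macrophage cytokines with and without lipopolysaccharide.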